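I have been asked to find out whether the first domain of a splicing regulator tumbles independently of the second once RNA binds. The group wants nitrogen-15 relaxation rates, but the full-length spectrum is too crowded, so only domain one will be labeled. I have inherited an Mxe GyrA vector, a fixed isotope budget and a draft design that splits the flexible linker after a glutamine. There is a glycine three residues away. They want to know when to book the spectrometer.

A junction that thiols cleave easily may also be cleaved by water while the cells are still growing, and the hydrolyzed fragment cannot ligate. My relaxation fits need a concentrated sample, and the amount I get is expression multiplied by the fractions surviving to harvest, thiolyzed and ligated.

The glutamine looks sensible in the published rankings. However, Gln, Lys and Arg can cost me nearly half the labeled domain at 25–37 °C, and a Gln thioester may also ligate badly. Gly should cost a tenth or less and still release well. That expectation rests on little evidence, and experience varies between labs, so the booking must wait for my own check.

First, I will move the split so that the native Gly directly precedes the intein, keeping the Gln design as my fallback.

Second, I will induce unlabeled cultures at 25 °C for about six hours and run a gel with no thiol in the sample buffer. Using intensity divided by molecular mass for each band, I will calculate loss = free intein / (free intein + fusion). A large loss means trying another site or 18 °C. I will judge by intact fusion per liter, since cold cultures make less.

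Third, I will capture the fusion on chitin without thiols and leave it at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. I will look for uncleaved fusion on the resin and for the thioester at 124 Da above the acid.

Fourth, I will check domain two, probably exposing its cysteine with a protease, because Ssp DnaB fusions can be lost entirely in the cell.

Fifth, before buying isotope, I will ligate as close to 1 mM as I can and recycle unreacted material. If the protein is a homodimer, the fully ligated share is about the efficiency squared. If soluble fragments keep ligating poorly, I can try split-intein trans-splicing in vitro, although it alters more of the linker whose motion interests us.

Finally, I will confirm that the product binds RNA normally despite any junction mutation. Then we can book.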